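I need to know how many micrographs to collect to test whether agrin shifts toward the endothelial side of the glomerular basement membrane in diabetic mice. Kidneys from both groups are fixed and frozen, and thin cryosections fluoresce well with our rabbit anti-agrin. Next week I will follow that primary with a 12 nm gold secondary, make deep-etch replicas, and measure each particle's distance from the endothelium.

The number depends on particle yield, so settle the staining first. Gold secondaries can barely label this compact matrix even when fluorescence is strong, leaving no distribution to compare.

Stain both groups in three layers: rabbit anti-agrin, unconjugated goat anti-rabbit IgG, and gold anti-goat IgG. The middle antibody probably reaches primaries that bulky gold misses. Pilot this beside two-layer and no-primary sections, then use particles per membrane length and variation between mice to set your sampling. The extra antibody adds up to roughly 10–15 nm, so avoid interpreting shifts of only 10–20 nm.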